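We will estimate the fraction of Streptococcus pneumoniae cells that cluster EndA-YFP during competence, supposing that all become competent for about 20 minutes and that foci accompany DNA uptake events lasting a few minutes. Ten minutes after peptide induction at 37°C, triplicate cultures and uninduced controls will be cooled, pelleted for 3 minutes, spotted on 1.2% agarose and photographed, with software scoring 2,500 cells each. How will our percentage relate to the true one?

Our percentage will probably fall well below the true fraction of cells that cluster EndA-YFP at some point during competence. It measures only the fraction holding a focus at the moment of imaging.

The size of the gap depends on how much of the competent period each cell spends with a focus. As a rough example, if every cell formed one 3-minute focus at a random time within 20 minutes, we would score about 15% when the true answer was 100%. Three separate events per cell would give about 45%. Sampling near peak competence may raise these figures, but only closely synchronised or nearly continuous uptake would close the gap. Cooling may preserve existing foci, but it cannot recover those that have dispersed or reveal those yet to form.

Triplicates of 2,500 cells will make the estimate precise without removing this bias. We will therefore report the percentage, corrected for uninduced background, as a lower bound. To obtain the cumulative fraction, we will follow individual cells by time-lapse at 37°C, with DNA available, imaging about every 30 seconds throughout competence.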